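Skimming the severity scores, I could easily dismiss a good plant resistance gene. Such a gene can sharply reduce virus and yellowing while the leaves go on curling, and the curling then governs the combined score. Rating symptoms separately reveals the protection. What I take from this reading is that the least responsive ingredient can end up speaking for the whole.

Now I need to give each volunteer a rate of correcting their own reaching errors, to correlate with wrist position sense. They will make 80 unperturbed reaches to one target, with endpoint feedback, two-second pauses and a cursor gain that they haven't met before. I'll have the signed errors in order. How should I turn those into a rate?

I am about to condense unlike kinds of behaviour into one number, and whichever has the most weight will set its value. My curling leaves are the opening reaches, when people are still discovering the gain. Those errors are large and share a sign, so they would control a whole-series regression and lower the rate. My correlation would partly concern how badly each person first guessed.

Symptoms come already distinguished, whereas I must find my boundary. Correction of self-generated error has to be estimated after acquisition, person by person. Starting with the final ten trials, I'll calculate a bisquare-weighted mean error and its 95% interval, then repeat with each earlier trial added. The narrowest interval picks my window, a rule supported mainly by simulation. Once a plot shows flat errors near zero there, I'll robustly regress error change on current error, including an intercept, and carry minus the slope into the correlation.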